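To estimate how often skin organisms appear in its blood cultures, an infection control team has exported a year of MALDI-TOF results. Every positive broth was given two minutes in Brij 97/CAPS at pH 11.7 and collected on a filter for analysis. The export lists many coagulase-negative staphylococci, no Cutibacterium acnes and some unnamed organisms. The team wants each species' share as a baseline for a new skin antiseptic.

Tallying direct identifications assumes that all species survive preparation equally, which is unsafe. A cell must withstand the buffer, stay on the filter and match the library, so:

Expected count = true count × probability of passing all three stages.

That probability can approach zero for thick-walled C. acnes and is often reduced for Neisseria meningitidis, reportedly because lysed cells escape the filter. A zero cannot be scaled up, so calculate shares from untreated subcultures, including anaerobic plates. Since laboratories' findings differ, test each species' tolerance by filtering equal buffer-treated and saline-treated suspensions and comparing microscopic counts.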